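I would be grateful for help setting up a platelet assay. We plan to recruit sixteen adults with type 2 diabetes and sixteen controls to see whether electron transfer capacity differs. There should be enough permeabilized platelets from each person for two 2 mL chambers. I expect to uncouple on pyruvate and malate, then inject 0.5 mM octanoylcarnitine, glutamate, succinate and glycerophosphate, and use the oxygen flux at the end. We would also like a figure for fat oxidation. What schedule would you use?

I would drop octanoylcarnitine from that sequence. In human platelets uncoupled on pyruvate and malate, it can be followed by a fall in respiration, so your end rate might underestimate capacity despite the extra fuel. Give your two chambers different jobs instead.

For capacity, begin with 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c. Titrate CCCP to peak flux, then add 10 mM glutamate, 10 mM succinate and your glycerophosphate. Now resume the CCCP titration, because platelets require more uncoupler to reach their maximum once glycerophosphate is present. Report that new peak together with the list of substrates.

For fat oxidation, keep the other chamber free of CCCP. Supply 1 mM ADP and 0.1 mM malate, and take a baseline. Follow with 0.5 mM octanoylcarnitine and 10 µM cytochrome c, then subtract the baseline from the resulting rate.

Use this paired schedule for all thirty-two participants, starting with the first blood draw.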